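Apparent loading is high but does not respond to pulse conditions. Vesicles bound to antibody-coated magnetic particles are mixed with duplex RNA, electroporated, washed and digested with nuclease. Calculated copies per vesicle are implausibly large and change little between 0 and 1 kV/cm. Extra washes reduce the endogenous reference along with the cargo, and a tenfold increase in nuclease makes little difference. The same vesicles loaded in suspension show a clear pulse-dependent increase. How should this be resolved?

The signal is most likely RNA adsorbed to the magnetic particles, where it partly survives nuclease. That inflates copy numbers and hides the pulse response, and extra washes simply remove vesicles or particles along with it. Block before adding cargo: incubate the vesicle-coated particles in electroporation buffer with 25 µg/mL poly(A) RNA for 5 minutes at room temperature and leave it in. Check compatibility if your assay uses poly(A) tailing. Then return to one wash and your original nuclease dose, and compare 0, 1 and 3 kV/cm, since 1 kV/cm may load little. Use short pulses and test buffer alone for arcing.

The best settings may differ for your particles and vesicles, so confirm that blocking lowers the unpulsed signal and enrichment rises with field. Run particles without vesicles too, though they overestimate adsorption. Also digest loaded samples with and without 0.5% Triton X-100, since luminal cargo should become sensitive while particle-protected RNA should largely persist.

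If the unblocked particle blank is low, check that the nuclease digests free duplex in your buffer. RNase A is poor on duplexes at physiological salt, whereas Benzonase with 1 to 2 mM magnesium is suitable for unmodified RNA. The suspension result makes this less likely if it used the same digestion.

If background persists, block with RNase-free BSA and 0.1 mg/mL tRNA, reduce the particle and RNA inputs, and try another surface chemistry. Releasing intact vesicles through a cleavable linker before digestion and lysis leaves much of the background behind. Alternatively, electroporate in suspension without carrier, digest external RNA, stop the nuclease and only then capture.

Discard the current copy numbers, and report protected cargo above an identically blocked unpulsed control, normalised to the endogenous reference. Include pulsed RNA alone, because electroporation can create aggregates that mimic loading.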